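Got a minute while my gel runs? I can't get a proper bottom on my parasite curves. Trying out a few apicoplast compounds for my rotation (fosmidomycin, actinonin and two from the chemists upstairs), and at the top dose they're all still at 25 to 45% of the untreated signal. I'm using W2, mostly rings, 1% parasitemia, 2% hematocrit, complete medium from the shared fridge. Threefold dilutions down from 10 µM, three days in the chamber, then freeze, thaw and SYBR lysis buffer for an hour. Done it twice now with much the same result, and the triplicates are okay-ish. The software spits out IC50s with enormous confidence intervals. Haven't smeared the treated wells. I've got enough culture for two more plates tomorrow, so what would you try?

My bet is that the assay ends too early and your top dose is too low. Many apicoplast drugs cause delayed death, killing only in the second cycle, which could explain the chemists' compounds. Fosmidomycin and actinonin act in the first cycle, but their IC50s are around the low micromolar range, so 10 µM won't define a bottom. Also, if you aren't subtracting background, red cells and the starting parasites' DNA could account for much of that 25 to 45%. With all four stopping at a similar level, check that first.

Tomorrow, set up two identical plates with sorbitol-synchronized rings. Start fosmidomycin and actinonin at 100 µM, and the new compounds as high as solubility allows, keeping DMSO matched and at most 0.5%. Include uninfected cells and a full-kill control, such as 500 nM dihydroartemisinin, since W2 is chloroquine resistant. Use the kill control as zero.

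Read one plate at 72 hours and the other at 120, starting the latter at about 0.1 to 0.2% so controls don't overgrow. Smear top-dose wells before freezing. Dead parasites with signal matching the kill control mean background, while a curve that drops only at 120 hours means delayed death.

If healthy parasites persist, make fresh stocks. Stick to one batch of medium too, since parasites can salvage lipids from plasma or AlbuMAX, probably geranylgeraniol, that partly bypass fosmidomycin's block and raise its IC50. Once the curves work, rescue with 200 µM IPP tests whether killing is apicoplast specific.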